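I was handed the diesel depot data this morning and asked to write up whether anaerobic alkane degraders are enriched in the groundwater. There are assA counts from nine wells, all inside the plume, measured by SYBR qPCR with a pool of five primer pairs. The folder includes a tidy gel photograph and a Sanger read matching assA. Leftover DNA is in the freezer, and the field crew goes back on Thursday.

Enriched compared with what? I need Thursday's crew to sample clean upgradient wells, since those may give apparent copies too.

I also don't know what was counted. SYBR responds to anything this pool amplifies. Unrelated fragments could share that band, each too rare to disturb the Sanger trace, so the totals may be inflated.

I'll deep-sequence products from high, low and upgradient wells, with adapters on all the primers at unchanged ratios. After merging and filtering, I'll cluster at 97% and search a general nucleotide database. My starting cutoff will be 70% identity and coverage against known assA, followed by reading annotations and building a reference tree rooted on pyruvate formate lyase.

Then I'll multiply each count by its target reads divided by all quality-filtered reads, with and without unresolved reads as target. That only tests sensitivity, because reamplification distorts proportions. If the fraction is low, or the plume no longer stands above background, I'll redesign primers from confirmed depot sequences and rerun.

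Meanwhile, my draft will say "apparent copies". I'll request alkylsuccinate measurements too, as genes show only potential.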